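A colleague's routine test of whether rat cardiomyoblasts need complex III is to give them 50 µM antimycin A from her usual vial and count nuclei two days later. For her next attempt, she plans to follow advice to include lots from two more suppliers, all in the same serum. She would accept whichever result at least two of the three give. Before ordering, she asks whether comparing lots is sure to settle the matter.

**Review**

No. The comparison exposes differences among the lots tested, whatever their cause, but it does not identify the mechanism of arrest. It is still the right design. In rat H9c2 cardiomyoblasts, some lots stop growth at this dose while others largely permit it, and repeating her usual vial cannot uncover that.

The two-out-of-three rule should go. A single arresting lot might carry an off-target activity, or it might be the most complete inhibitor of complex III. The first thing to try for a split result is titration of each lot against oxygen consumption, along with the unrelated inhibitor myxothiazol. Unanimous arrest calls for another serum batch and inhibitor, and unanimous growth calls for confirmation that respiration is blocked.

She should order the extra lots and run all three together, with four wells each, DMSO controls and 10 µM rotenone as an arrest control. She should take baseline counts, measure nuclei and BrdU incorporation at 24 and 48 hours, and replace the vote with three separately reported results.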